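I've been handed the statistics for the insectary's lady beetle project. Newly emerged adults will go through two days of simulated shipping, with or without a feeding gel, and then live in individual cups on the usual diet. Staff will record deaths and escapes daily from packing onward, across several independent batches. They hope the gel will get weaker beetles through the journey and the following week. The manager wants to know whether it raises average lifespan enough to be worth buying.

The gel is gone after two days, and nobody expects it to help the oldest beetles. So I expect mean lifespan to move more than maximum lifespan. My usual logrank test works best when the ratio of death rates stays constant. Here, many late deaths would dilute an early difference, and if rescued beetles die in middle age, they could even cancel it.

I'll therefore write down a generalized Wilcoxon test as primary before the main experiment. The timing is only my expectation for these beetles, so I'll check it in a separate pilot first. If the benefit looks proportional or late, I'll specify logrank instead.

Both treatments must run together in every batch, with escapes censored. At each death time, I need the gel group's observed minus expected deaths, O−E, and the variance V. Then Z = Σw(O−E)/√(Σw²V). Logrank sets w to 1. I'll use pooled survival, so the weight falls as beetles die. With R's survival package, that is:

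`survdiff(Surv(day, dead) ~ gel + strata(batch), data = beetles, rho = 1)`

If they add more recipes, I'll compare each with no gel and correct for multiple comparisons. I'll show `rho = 0` too, without promoting whichever looks better.

The purchase depends on days gained, so I'll report the difference in Kaplan-Meier means with its confidence interval, plus the age by which 75% have died. I must not turn a large logrank p-value into "any benefit must be small." It gives no such ceiling, and neither does one hazard ratio averaged over life.

Next I'll calculate −ln(1 − deaths/number at risk) for each day, average over batches, ideally at least five, and plot against age on a log scale. Parallel lines would mean proportional hazards. An early gap that closes, batch after batch, would let me say the gel reduces early mortality. It would not show that the beetles age more slowly.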